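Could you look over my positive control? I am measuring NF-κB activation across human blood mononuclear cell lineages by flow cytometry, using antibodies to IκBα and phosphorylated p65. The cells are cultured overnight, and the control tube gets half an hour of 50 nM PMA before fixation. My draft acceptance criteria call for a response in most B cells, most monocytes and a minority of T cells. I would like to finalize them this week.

These signals arise when IκB kinase triggers IκBα degradation and p65 becomes phosphorylated. PMA starts that process through protein kinase C in essentially every T cell, even without ionomycin. Accepting a minority could therefore pass a faulty run.

Require whole-population shifts in both T and B cells, with IκBα down and phospho-p65 up relative to matched vehicle. If many T cells stay put, check the PMA, temperature and fixation. Expect no robust monocyte shift, and validate that gate separately with 100 ng/mL ultrapure LPS. Supporting data are limited, so pilot these criteria first.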